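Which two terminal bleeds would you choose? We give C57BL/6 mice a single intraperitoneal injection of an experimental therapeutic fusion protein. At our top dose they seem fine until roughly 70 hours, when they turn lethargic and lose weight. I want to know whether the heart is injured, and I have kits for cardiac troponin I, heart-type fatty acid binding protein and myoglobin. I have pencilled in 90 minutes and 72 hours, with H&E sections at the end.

Those nearly three days of apparent health are where to look. An injured heart can release its markers then and stop leaking before the mice sicken, while 90 minutes may precede any damage. Move your bleeds to about 24 and 48 hours, with identically bled vehicle mice at each. If you can afford a third, use 6–8 hours. H&E won't reliably rescue a missed rise, since damaged hearts can look normal. Whether troponin lasts to 48 hours or fades after 36 varies between labs, so check the duration in your own mice.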